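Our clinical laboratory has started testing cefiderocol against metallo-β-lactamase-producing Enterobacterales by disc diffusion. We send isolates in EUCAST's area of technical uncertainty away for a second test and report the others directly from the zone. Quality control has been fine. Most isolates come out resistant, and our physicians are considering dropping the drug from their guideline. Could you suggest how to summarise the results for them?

Confirm the resistant results before you summarise anything. Your workflow trusts zones below the uncertain range, yet in these organisms well over half of those can be falsely resistant. Passing quality control does not exclude this, as control strains need not behave like clinical isolates near the breakpoint.

Retest everything that was not clearly susceptible by microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth. Use 5 × 10⁵ CFU/mL and incubate for 18 ± 2 hours in air at 35 ± 1°C. The endpoint is the first well with just faint haze or a button under 1 mm, and ≤2 mg/L is susceptible unless your current table differs.

Add the broth-susceptible isolates to the clearly disc-susceptible ones, divide by all isolates tested, and name both methods. Amend any reports that change. Until then, your rate is only a lower estimate.

The evidence is narrow and lacks clinical outcomes, so compare the methods locally and have a reference laboratory check some discrepancies. If most discs need confirmation, make microdilution your first test.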